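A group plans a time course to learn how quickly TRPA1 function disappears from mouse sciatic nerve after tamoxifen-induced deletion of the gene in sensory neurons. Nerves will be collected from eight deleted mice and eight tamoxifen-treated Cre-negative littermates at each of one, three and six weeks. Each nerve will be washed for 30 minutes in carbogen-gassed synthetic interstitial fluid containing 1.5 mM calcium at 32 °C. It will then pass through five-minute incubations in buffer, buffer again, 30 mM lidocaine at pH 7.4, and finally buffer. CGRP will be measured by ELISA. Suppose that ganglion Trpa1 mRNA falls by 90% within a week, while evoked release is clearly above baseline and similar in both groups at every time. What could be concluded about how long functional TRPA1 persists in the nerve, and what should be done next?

What would carry the signal from lidocaine to the ELISA? Lidocaine enters the nerve, calcium rises in peptidergic axons, and CGRP escapes into the bath. TRPA1 is one route for that calcium, but millimolar lidocaine also activates TRPV1, which these axons express and the deletion leaves intact. At 30 mM, it may also mobilise stored calcium or disturb membranes. Blocking sodium channels would not prevent any of this, because release does not require action potentials.

Could the deletion simply have failed? The 90% fall in mRNA argues strongly against that, although it says little about protein already in the axon. Could handling explain the release? The two preceding buffer incubations make that unlikely, and tamoxifen exposure is matched between groups.

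Could long-lived protein, or a small residue of channels, sustain a full response? Either is possible. But would I expect anything different if TRPA1 had vanished within a week? Not necessarily, since TRPV1 could supply enough calcium to hide the loss. Nothing in the design shows that this response needs TRPA1, so more mice or later collections would not resolve the ambiguity.

I would therefore conclude only that lidocaine-evoked release survives the deletion. The persistence of functional TRPA1 remains unknown, and I am confident of that reading, though less sure which route carries the release.

What would I do next? I would repeat the time course with a submaximal dose of allyl isothiocyanate, around 50 to 100 µM, since high concentrations also recruit TRPV1. First, I would confirm that this dose releases CGRP from control nerves but not from constitutive Trpa1 knockouts. I would also finish each run with high potassium, to show that unresponsive nerves can still release peptide. I expect the response to decline in deleted mice, but cannot predict how quickly from these data.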